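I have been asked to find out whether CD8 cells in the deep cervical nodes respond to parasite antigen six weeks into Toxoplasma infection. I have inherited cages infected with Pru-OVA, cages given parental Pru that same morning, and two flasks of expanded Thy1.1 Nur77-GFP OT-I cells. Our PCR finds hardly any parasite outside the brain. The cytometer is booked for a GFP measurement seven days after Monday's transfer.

GFP alone could mislead me, because by then it can match across infections while division differs roughly fivefold. That is known from only one model, so I will record both. I will add CellTrace Violet just before transfer, gate on Thy1.1, and score the percentage of donors as dim as host CD8 cells. My answer will rest on the Pru-OVA mean minus the parental mean being reproducibly positive for that node type. I cannot use inguinal nodes as my baseline, since they can be just as positive despite our PCR.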